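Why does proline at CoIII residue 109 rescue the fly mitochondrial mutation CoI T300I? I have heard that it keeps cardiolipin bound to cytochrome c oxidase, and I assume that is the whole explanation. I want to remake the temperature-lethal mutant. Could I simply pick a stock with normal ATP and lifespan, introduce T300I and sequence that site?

Picking a healthy stock and checking only T300I will usually give you a healthy mutant. Most stocks carry proline, and without T300I they look just like leucine stocks. With it, leucine flies die at 29 °C while proline flies live normally. That much is established. Preserved cardiolipin binding is a plausible explanation, but an effect on the enzyme's folding or assembly would also fit. Whichever is right, sequence CoIII in your own culture, make the mutation in females carrying leucine 109, and breed from their daughters.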